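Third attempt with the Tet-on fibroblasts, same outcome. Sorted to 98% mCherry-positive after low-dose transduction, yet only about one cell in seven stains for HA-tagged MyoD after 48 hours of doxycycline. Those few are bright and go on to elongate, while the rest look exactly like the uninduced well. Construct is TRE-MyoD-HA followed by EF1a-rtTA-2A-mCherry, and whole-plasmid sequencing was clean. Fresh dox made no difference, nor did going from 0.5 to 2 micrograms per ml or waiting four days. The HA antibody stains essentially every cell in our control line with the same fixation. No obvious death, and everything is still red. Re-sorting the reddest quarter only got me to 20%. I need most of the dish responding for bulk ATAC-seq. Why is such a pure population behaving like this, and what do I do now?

My best bet is that the TRE promoter is silenced or poorly accessible at most integration sites. Sorting on mCherry selects for working EF1a, which doesn't guarantee an inducible TRE. The all-or-none response, with little gain from more dox or redder cells, fits this. Less likely, many proviruses lost part of the MyoD cassette during reverse transcription, which plasmid sequencing would miss.

To distinguish them, compare MyoD-HA and mCherry copy numbers by genomic qPCR with transgene-specific primers. A deficit suggests deletion and calls for new virus or a redesigned vector. Alongside, try dox with 1 mM sodium butyrate for 24 to 48 hours. Rescue supports silencing, though failure doesn't exclude it. Keep butyrate out of ATAC samples because it alters chromatin.

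I would retransduce early-passage cells at an MOI around 3 to 5, giving each several chances of an inducible integration. Use tetracycline-free serum, since leaky MyoD arrests responders and lets the rest take over. Expand briefly, and check HA before committing.

If that falls short, screen clones using duplicate wells if your fibroblasts tolerate cloning, or move to an insulated piggyBac vector. Alternatively, link GFP to MyoD through 2A and sort induced cells straight into ATAC, which needs only about 50,000, accepting that your uninduced control is unselected.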